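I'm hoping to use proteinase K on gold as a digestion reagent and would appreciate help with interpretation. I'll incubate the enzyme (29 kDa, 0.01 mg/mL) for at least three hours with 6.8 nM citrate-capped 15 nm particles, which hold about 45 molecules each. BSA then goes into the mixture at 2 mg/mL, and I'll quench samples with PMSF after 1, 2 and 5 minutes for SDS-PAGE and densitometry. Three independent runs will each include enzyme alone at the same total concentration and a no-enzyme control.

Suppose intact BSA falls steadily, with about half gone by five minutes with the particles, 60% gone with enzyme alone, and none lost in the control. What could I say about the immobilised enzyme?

Since you don't wash the particles, the question is whether unbound enzyme could explain the digestion. Your total enzyme is about 345 nM, and the particles hold about 6.8 × 45 = 306 nM. With the surface filled after three hours, roughly 40 nM, or 11%, remains free.

Treating BSA loss as approximately first order, enzyme alone gives a rate of 0.18 per minute and the particle mixture gives 0.14, about three quarters as fast. The free portion would contribute only 0.02 per minute, removing about 10% of the BSA in five minutes, far short of the 50% observed. To explain everything, about three quarters of the enzyme would have to be in solution. That would need loading far below your stated capacity, or BSA stripping most of an established protein layer almost immediately, and neither is likely.

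You can therefore say that the immobilised proteinase K is active and accounts for most of the digestion. After subtracting the free contribution, it retains roughly 70% of the soluble enzyme's activity against BSA under these conditions.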